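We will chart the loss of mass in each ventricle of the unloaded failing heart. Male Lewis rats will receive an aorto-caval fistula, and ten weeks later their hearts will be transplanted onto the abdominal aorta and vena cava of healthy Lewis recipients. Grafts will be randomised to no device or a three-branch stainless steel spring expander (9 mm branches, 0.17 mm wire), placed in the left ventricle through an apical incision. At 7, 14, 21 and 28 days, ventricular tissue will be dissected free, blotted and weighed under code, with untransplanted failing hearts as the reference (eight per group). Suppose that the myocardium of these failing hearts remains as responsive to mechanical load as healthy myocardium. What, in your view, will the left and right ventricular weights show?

Let's trace the blood. The recipient's aorta perfuses the graft's coronaries, and their drainage passes through the right ventricle into the vena cava. The left ventricle receives very little. The right still pumps, but only coronary flow at low pressure, a huge drop from its fistula workload. So we have unloaded two hypertrophied ventricles, and our spring restores stretch and resistance only on the left.

Could insertion injure the ventricle or hinder ejection? We have little ejection to lose, and the recipient maintains coronary perfusion regardless. Contracting against resistance is the intended stimulus. Injury would have to destroy or swell a substantial part of the wall to dominate its weight, which is unlikely with a small apical wound and fine wire. We should remove the spring and any thrombus before weighing, and allocate the septum consistently.

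Given preserved load responsiveness, we expect both ventricles to lose substantial mass without the device, fastest over the first one to two weeks and then levelling off. With the spring, the left ventricle should remain heavier than in untreated grafts, though probably lighter than the failing reference. The right ventricular free wall should shrink about equally in both graft groups.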